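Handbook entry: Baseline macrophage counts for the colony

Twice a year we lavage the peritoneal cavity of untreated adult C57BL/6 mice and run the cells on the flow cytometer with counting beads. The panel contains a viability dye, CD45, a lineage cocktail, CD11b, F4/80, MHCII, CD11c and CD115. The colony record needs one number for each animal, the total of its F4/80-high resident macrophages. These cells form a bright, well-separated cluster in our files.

The usual approach is to count CD115+ cells as macrophages, which goes wrong among F4/80-low MHCII+ cells. There, the CD115+ CD11c+ subset includes apparent conventional dendritic cells and must be split by intracellular RELMα. This record covers only F4/80-high cells, so that mixture lies outside the gate and ordinary surface staining is sufficient.

1. Keep the cells cold while staining, because CD115 is easily lost from their surface.
2. Select live CD45+ lineage-negative singlets. Include Siglec-F in the lineage cocktail, because eosinophils carry some F4/80.
3. Gate the F4/80-high CD11b+ cluster and confirm that it is CD115+. Keep the boundary above the F4/80-low cells so that the mixed subset stays out.
4. Count the whole cluster as macrophages. Only a few of these cells express RELMα, and their identity does not depend on it, so no intracellular stain is needed.
5. Divide macrophage events by bead events, multiply by the number of beads added, and divide by the fraction of the lavage stained. This gives the total recovered from each mouse.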